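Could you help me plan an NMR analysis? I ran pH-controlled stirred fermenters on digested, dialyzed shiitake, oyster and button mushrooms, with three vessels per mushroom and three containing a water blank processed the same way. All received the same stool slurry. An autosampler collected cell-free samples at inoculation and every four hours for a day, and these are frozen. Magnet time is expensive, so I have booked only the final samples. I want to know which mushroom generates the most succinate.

A ranking from the final spectra could award first place to a mushroom whose succinate was actually disappearing. Digests can retain acids through extensive dialysis, and your blank contains nothing that came from a mushroom.

Book the twelve inoculation samples before anything else.

1. Quantify succinate in them with the same internal standard and acquisition settings as the final samples. Each mushroom needs its own starting values, however alike the three seem.
2. For every fermenter, calculate ΔC = C(24 h) − C(0).
3. Subtract the blanks' mean ΔC from each mushroom vessel's ΔC. Rank on these values, and report their uncertainty alongside the starting concentrations.
4. Spend any remaining magnet time on the intermediate samples, because succinate can peak early and then be consumed.

If a baseline is high, run the uninoculated digest to check the source. Evidence on how much acid survives dialysis is limited, so no standard correction can replace these spectra. Describe your result as net change, since it reflects production minus consumption.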